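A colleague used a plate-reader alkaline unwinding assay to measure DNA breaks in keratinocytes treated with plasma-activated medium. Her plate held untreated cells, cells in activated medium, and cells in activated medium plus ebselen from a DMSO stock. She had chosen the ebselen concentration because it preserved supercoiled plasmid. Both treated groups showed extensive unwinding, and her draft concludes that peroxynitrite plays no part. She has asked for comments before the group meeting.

The conclusion needs a group that this plate lacks, namely cells given ebselen in ordinary medium. The reader registers breaks whatever their source, so ebselen could be preventing some while it or the DMSO causes others. Plasmid cannot exclude this, having no membranes, metabolism or nucleases.

Such effects can swamp an experiment. Carboxy-PTIO protects naked DNA, yet can leave lymphocytes with around 60% comet damage whether or not they receive plasma. That estimate has a single source, and the compound looks benign or protective in some other cells and assays. She must therefore find out how her own reagent behaves in keratinocytes.

She should begin with a plate containing no activated medium, comparing ebselen, matched DMSO, buffer and a positive control under her usual concentrations, handling, timing and temperature. If either additive exceeds buffer beyond replicate variation, she should use less or incubate more briefly, then verify that plasmid protection survives. If no condition is both harmless and effective, she needs another scavenger.

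She should then run ebselen and vehicle at zero and several exposure times, short of complete unwinding, in at least three independent experiments, and graph raw damage. A line that is elevated from the outset and stays level implicates the reagent. A normal baseline with a slower climb shows protection. Only overlap with vehicle throughout warrants asking about uptake, depletion or an irrelevant target.

With low, comparable baselines, protection is 1 − (S − S₀)/(V − V₀), where S and V are exposed damage with ebselen and vehicle, and the zero subscripts mark unexposed values. This cannot correct for toxicity, since a high, level line would yield 100%. Ebselen also removes peroxides, so any attribution needs an unrelated scavenger or direct measurement.

Meanwhile, her draft should call peroxynitrite's cellular role undetermined, acknowledge possible reagent damage, and apply the plasmid finding only to naked DNA.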